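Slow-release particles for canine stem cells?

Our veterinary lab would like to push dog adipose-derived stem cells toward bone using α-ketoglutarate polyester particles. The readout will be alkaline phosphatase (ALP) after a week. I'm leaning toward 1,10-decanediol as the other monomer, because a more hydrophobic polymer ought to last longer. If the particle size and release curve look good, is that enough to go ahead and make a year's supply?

Best answer: Test small batches on your cells first, and make 1,8-octanediol your starting point. With roughly 1 µm particles in mouse MC3T3-E1 pre-osteoblasts, the octanediol polyester raises ALP, but the decanediol one can push it well down. The reason is unsettled. Dog stem cells may respond differently, so for you this is a risk to check, and neither sizing nor release data can check it.

Make both kinds at the same size and dose each at 20, 60 and 120 µg/mL. Alongside them, run untreated wells, PLGA particles, and free diol equal to what the particles would yield if fully hydrolyzed. That is about one mole per mole of α-ketoglutarate. On day 7, read viability and ALP per cell. Follow up anything promising with mineralization and macrophage cytokines, since decanediol particles can also increase cytokine expression in lipopolysaccharide-stimulated macrophages.

If both formulations are active and decanediol matches octanediol for viability and function, let release rate decide. If harm appears only with the decanediol particles, repurify and try again. If it survives that cleanup, or free decanediol also hurts the cells, go with octanediol.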